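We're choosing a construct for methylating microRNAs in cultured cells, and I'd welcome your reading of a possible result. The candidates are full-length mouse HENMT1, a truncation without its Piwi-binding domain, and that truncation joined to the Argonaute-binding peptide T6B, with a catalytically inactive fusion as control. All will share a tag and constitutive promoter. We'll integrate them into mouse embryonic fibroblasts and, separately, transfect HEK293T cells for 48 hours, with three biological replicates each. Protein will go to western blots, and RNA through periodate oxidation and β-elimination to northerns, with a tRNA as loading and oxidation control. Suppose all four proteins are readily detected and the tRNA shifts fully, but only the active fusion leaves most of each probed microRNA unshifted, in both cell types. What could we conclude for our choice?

I picture a microRNA sitting in Argonaute, its 3′ end occasionally coming free. An untethered enzyme rarely meets it, whereas T6B holds the enzyme nearby. Once added, the methyl survives harvest and extraction and blocks periodate attack. The fully shifted tRNA shows that the chemistry worked, and the inactive fusion shows that binding alone gives no protection.

Could the fusion simply be more abundant? A shared promoter doesn't guarantee equal protein, but all four are readily detected with the same tag. Going from little protection to mostly protected would probably require a large excess in both delivery systems, which the westerns would show. Modest differences wouldn't change my choice.

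I also wonder whether 48 hours is enough, since older microRNAs and untransfected cells contribute unmethylated RNA. That would understate protection, however, and the integrated fibroblasts agree.

I would choose the active truncation–T6B fusion. It methylates most of each probed microRNA in both cell types, protection requires its catalytic activity, and the comparison with the truncation supports Argonaute recruitment as the reason. That settles the construct choice, although it doesn't establish equal methylation of every microRNA or unchanged silencing.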